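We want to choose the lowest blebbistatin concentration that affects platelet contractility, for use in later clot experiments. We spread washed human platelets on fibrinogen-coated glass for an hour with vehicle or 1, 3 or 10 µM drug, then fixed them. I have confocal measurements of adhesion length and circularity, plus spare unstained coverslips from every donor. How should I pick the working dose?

The usual choice is the first dose that alters shape, but that overshoots, because platelets can lose half their force and still look normal. Mild inhibition loosens molecular packing while barely changing adhesion length.

Stain your spare coverslips together. By STED, measure background-subtracted F-actin intensity per bundle width and myosin IIA cluster intensity, expecting both to fall. By STORM, measure vinculin nanocluster area and localisations per cluster area, expecting larger, sparser clusters. Shortlist the lowest dose that shifts these consistently within donors. Packing is indirect and the evidence is limited, so confirm that dose on microposts.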